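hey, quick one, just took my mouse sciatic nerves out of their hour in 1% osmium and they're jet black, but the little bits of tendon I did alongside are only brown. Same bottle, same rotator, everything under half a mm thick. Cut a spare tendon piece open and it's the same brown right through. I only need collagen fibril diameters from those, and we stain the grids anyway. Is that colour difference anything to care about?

No, that's just what you'd expect. Osmium blackens tissue mainly by reacting with unsaturated lipids, so myelin-rich nerve goes jet black, while tendon is mostly collagen and only turns brown. The even colour through your cut piece suggests it penetrated fine, and an hour is enough at that size. Carry on with your usual washes, dehydration and embedding, and the grid stain will supply the fibril contrast.

For good diameters, a few later steps matter more:

- Give the tendon generous resin infiltration, including an overnight step, because dense collagen infiltrates slowly.
- Embed it for true cross sections, and measure the minimum Feret diameter so slight tilt doesn't inflate your numbers.
- Keep dehydration identical between groups, since fibrils shrink during processing.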